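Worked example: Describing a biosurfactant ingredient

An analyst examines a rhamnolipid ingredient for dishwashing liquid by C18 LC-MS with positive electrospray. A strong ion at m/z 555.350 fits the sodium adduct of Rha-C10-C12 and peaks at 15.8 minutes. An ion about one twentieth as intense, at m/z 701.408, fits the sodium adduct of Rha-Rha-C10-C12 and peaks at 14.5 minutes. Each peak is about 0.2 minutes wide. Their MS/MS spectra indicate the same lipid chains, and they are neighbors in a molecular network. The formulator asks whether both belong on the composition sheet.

Both compounds belong on the sheet. A weak ion 146.058 Da above a mono-rhamnolipid raises concern when the two share an apex and peak shape. In that circumstance, one compound may be supplying both signals, since the electrospray source can remove rhamnose and can apparently add it too. Neither a correct formula nor a network connection excludes this.

Here, however, the heavier ion peaks 1.3 minutes earlier, a gap of several peak widths. An ion made in the source must appear while the compound that supplies it is eluting. These two substances were already distinct on the column, and they emerged in the expected order for C18, with the di-rhamnolipid first. Its low intensity is no reason to reject it.

The analyst therefore annotates the peaks in the ordinary way. Chains are assigned from each MS/MS spectrum, where a loss of 170.131 Da indicates a terminal saturated C10 unit and the other chain follows by difference. Both congeners are entered with their retention times and labeled putative until confirmed by standards or NMR.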